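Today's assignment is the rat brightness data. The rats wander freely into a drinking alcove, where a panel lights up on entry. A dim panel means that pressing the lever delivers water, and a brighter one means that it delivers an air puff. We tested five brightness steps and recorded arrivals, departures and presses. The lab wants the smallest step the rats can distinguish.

Was every arrival an attempt to drink? Probably not, and scoring fleeting look-ins as withholding would add false alarms under the dim panel, reduce d′ and exaggerate the step needed.

I'll histogram dim-panel stays, ideally from before punishment, looking for a narrow early peak with hardly any presses. Only if I find one will I filter. Its upper edge, fixed before scoring, becomes my minimum stay for both lights, regardless of pressing. Since a rat might also glimpse the bright panel and bolt, I'll give thresholds at d′ = 1 both with and without those visits.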